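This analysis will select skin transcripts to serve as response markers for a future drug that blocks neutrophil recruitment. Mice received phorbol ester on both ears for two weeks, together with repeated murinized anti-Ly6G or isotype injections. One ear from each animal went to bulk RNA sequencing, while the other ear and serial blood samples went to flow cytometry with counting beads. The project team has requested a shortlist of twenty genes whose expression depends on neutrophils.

The murinized antibody matters here, because it can raise blood and skin monocytes even when neutrophil removal is complete. In bulk RNA, extra monocytes could replenish transcripts shared with neutrophils or introduce differences of their own. Ranking by differential expression alone could therefore select the wrong markers.

Before ranking, we will count both populations per microliter and per ear, using gates independent of Ly6G. We will report depleted-to-isotype ratios with confidence intervals. Frequencies will not be used, since removing a fraction f of leukocytes multiplies all remaining shares by 1/(1−f). Evidence for the monocyte increase is sparse, so these counts will determine the next step.

Selection will proceed if neutrophil loss is sustained and the intervals exclude a material monocyte change, judged against control variability. An increase will trigger a new cohort given rat 1A8 or its isotype. Because that antibody is less efficient, we will verify substantial tissue depletion as well as stable monocytes. Genes responding alike under both regimens will qualify. Those responding only to murinized antibody will remain unresolved, as either deeper depletion or added monocytes could explain them.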